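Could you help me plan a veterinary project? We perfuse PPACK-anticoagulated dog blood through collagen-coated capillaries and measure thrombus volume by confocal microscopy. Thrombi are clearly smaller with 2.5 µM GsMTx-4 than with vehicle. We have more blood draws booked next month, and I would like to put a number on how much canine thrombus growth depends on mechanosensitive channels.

Block P2X1 with 1 µM NF449, then compare NF449 plus GsMTx-4 (NG) against NF449 alone (N) in solvent-matched aliquots from each dog. In human platelets, your GsMTx-4 dose also cuts P2X1 calcium responses by about 40%. Because this ATP-gated channel supports thrombus growth, your vehicle comparison can overstate the mechanosensitive share.

Report 100 × (1 − NG/N) as the percentage of volume sensitive to GsMTx-4 with P2X1 blocked. Potency may differ in dogs, so confirm that NF449 abolishes calcium responses to 10 µM α,β-methylene ATP in washed canine platelets with apyrase and external calcium.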